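How many of my confirmations are really separate? I've been reading about a repeat protein in mice that two antibodies both miss in tissue sections, although denatured extracts contain it. Its shape possibly conceals it, and both stains need to reach their target.

Then there is a protein export assay that releases tethered cargo with biotin. It can stay slow after long starvation when other assays look normal, possibly through sluggish release. A second cargo on that tether wouldn't resolve this. Each time, a single hitch could explain all the matching results.

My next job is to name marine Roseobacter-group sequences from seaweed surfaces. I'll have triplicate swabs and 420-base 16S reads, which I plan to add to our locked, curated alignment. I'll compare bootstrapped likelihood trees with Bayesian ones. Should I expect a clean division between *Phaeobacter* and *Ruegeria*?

My cross-check also leaves one upstream step untouched, so a mistake there would turn up twice and look confirmed. For stains or cargoes, read trees; for access or release, read alignment. I might get a clean division that is wrong, and credit the seaweed with the wrong residents.

I don't know that our alignment is faulty, or which genus would gain. But curated references can mislead at this scale. The freshwater tribe Lhab-A2 appears to lump *Limnohabitans* with *Polaromonas* relatives.

So I'll export our references and add near-full-length cultured sequences from all neighbouring genera, including *Leisingera*. I'll strip the gaps, realign everything with MAFFT, and compare with the original tree. Then I'll cut all sequences to my region and rerun. Sound groups should stay supported at both lengths. Anything else gets only its family and database label.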